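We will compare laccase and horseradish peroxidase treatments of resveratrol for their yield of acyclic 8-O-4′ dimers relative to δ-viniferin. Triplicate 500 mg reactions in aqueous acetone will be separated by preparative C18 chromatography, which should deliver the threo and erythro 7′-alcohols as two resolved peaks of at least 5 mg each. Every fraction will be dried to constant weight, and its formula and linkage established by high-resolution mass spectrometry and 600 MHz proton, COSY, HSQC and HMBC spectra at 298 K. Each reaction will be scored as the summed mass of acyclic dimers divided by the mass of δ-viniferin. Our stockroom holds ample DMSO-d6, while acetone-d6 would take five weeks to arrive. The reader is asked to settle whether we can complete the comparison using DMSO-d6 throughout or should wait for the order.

My first concern is stereochemistry. Threo and erythro 8-O-4′ alcohols are commonly assigned from the coupling between H-7′ and H-8′, which depends on conformation. A weakly interacting solvent preserves the internal hydrogen bond that helps distinguish them, while a strong acceptor such as DMSO competes for it and can bring the couplings together. I might therefore be unable to say which peak is which. But the score adds their masses, so swapping the labels would change nothing. I need only establish that both are acyclic dimers and distinguish them from δ-viniferin.

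Can I do that in DMSO? δ-Viniferin is C28H22O6, and the acyclic alcohols are C28H24O7, heavier by one water. They could lose water in the ion source, but the NMR provides an independent check, since HSQC and HMBC distinguish a dihydrobenzofuran from an open ether bearing an alcohol. Here strong hydrogen bonding works in my favor. It slows hydroxyl exchange, so the 7′-OH should be visible and couple to H-7′, directly supporting the open structure.

DMSO is more viscous than acetone and will broaden lines somewhat at 298 K, but molecules below 500 Da should still give well-resolved spectra, and a few milligrams is ample at 600 MHz. Its residual solvent and water signals, typically near 2.5 and 3.3 ppm, lie clear of the diagnostic methines, which I expect at roughly 4.4 to 5.6 ppm.

Its low volatility could affect the score if I weighed material recovered from the NMR tube, because retained solvent would matter in a 5 mg fraction. However, the fractions are dried to constant weight after chromatography, so their masses are fixed before they meet DMSO, and no later step requires their recovery. The chromatographic separation is also independent of the NMR solvent.

Five weeks of waiting would buy easier sample recovery and perhaps a stereochemical assignment, neither of which enters this comparison. I am highly confident that we can complete it as planned, and I would use DMSO-d6 throughout.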